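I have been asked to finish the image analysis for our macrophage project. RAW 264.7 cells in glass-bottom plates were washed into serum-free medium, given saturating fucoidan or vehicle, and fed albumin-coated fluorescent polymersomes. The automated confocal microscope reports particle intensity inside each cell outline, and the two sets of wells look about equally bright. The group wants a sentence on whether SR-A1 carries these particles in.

Writing "no receptor involvement" now could mistake two opposing effects for none. Saturating fucoidan can increase uptake of protein-free polymersomes in these cells, concealing blockade whichever instrument measures it. I need another plate containing bare and coated particles, each with fucoidan and vehicle. For each biological replicate, I'll subtract cell-only background and divide treated by vehicle median intensity, then test the coating-by-fucoidan interaction on log intensities. If bare wells brighten while coated wells hold steady, blockade may be hidden, and I'll request an SR-A1 knockdown before writing that sentence.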